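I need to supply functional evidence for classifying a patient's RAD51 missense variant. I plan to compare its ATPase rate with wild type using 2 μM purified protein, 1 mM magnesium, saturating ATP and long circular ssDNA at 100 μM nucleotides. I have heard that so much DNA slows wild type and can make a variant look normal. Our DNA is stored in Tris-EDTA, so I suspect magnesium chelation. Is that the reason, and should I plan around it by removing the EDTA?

Excess ssDNA does slow wild type under your conditions, and it can conceal an almost twofold defect. EDTA is one possible cause and altered filaments another, but neither is established, so removing EDTA may not help.

Reduce the DNA to 6 μM nucleotides, or 3 per protomer, with minimal, matched storage buffer. Vary ATP and fit turnover and Km for both proteins. Assess binding by gel shift even if their DNA optima coincide, and test strand exchange, which can survive slower hydrolysis. Base the ATPase evidence you submit on the 6 μM comparison.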